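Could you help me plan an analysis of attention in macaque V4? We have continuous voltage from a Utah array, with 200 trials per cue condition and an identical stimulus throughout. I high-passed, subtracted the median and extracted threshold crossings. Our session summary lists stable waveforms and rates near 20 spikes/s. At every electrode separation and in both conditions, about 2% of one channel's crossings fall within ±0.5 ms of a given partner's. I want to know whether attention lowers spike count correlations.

You can use the crossings you already have. Array correlations become suspect when background voltage shared between electrodes drives them across threshold together. That leaves an excess of submillisecond coincidences and calls for whitening across channels before detection. At your rates, chance coincidence is 20 spikes/s × 0.001 s, or 2%, which is what you see at all separations and in both conditions. Whitening would probably add little.

I would proceed as follows.

1. Choose one counting window during the stimulus, after the onset transient. Use it for both conditions, because correlations depend on window length.
2. Exclude trials with broken fixation and channels that are dead or unresponsive. Keep the same channels in both conditions.
3. Count crossings for each channel and trial. Plot the counts in trial order, since slow drift can make channels covary. If you find drift, remove the slow trend in the same way for both conditions.
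4. Within each condition, calculate the Pearson correlation for every pair, r = cov(n₁, n₂)/(s₁s₂), where n is the count and s is its standard deviation across trials.
5. Subtract each pair's unattended correlation from its attended one. Report the mean difference, and plot both conditions against electrode distance.
6. Repeat the comparison with matched firing rate distributions. Attention often changes rates, and lower rates tend to give lower measured correlations.
7. Obtain a confidence interval by resampling whole trials within each condition, keeping all channels together. Pairs share electrodes, so they are not independent observations. For a claim beyond this recording, assess the effect across sessions and animals.

A negative difference that survives rate matching, with an interval excluding zero, supports a reduction with attention. Describe the values as multiunit correlations, since pooling neurons can make them larger than single-unit values, and include the coincidence figure in your methods.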